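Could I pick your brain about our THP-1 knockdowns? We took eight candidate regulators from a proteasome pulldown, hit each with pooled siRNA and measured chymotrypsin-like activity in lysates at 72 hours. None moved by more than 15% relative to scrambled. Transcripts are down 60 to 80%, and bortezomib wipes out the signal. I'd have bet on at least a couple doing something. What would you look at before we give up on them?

I wouldn't drop them yet. My first suspicion is that the proteins are still there, and my second is that this assay can't see what they do. Bortezomib shows that you're measuring proteasomes, but not that the measurement responds to regulation.

1. Blot for the candidates. A 60 to 80% fall in transcript can leave plenty of a stable protein at 72 hours, especially in PMA-differentiated cells that no longer divide. Proteasomes also last for days, so assembly defects emerge slowly. If protein remains, transfect again on day three and read on day six, or use CRISPR pools.

2. Check that your lysis preserves regulation. Salt, detergent and dilution release loosely bound partners, and SDS in the assay opens the 20S gate regardless. Use fresh, concentrated lysates in low-salt buffer with 2 mM ATP, 5 mM MgCl2 and 10% glycerol, and confirm that rates scale with input.

3. Measure degradation of a protein. Small peptides bypass ubiquitin recognition, deubiquitination and unfolding, so regulators of those steps can score as nothing. Blot for K48-linked ubiquitin, and use a cycloheximide chase of a short-lived protein or a UbG76V-GFP reporter.

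4. Look at individual complexes. A native gel with a substrate overlay, followed by a 20S blot, reveals shifts between 20S and 26S that total activity hides. The caspase-like and trypsin-like substrates are also cheap additions.

5. Challenge the cells. Some regulators matter only under load, so try recovery from a bortezomib pulse, or interferon gamma treatment.

For the next round, I'd include PSMD14 or PSMC2 siRNA as a positive control and split each harvest between candidate blots, a ubiquitin blot and a native gel. If the control is well depleted but changes nothing, fix the timing or assay first. If it works, and a candidate is more than 90% depleted with no phenotype even under stress, set that one aside. Pulldowns also catch substrates and bystanders, so prioritise those that survive a reciprocal immunoprecipitation.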